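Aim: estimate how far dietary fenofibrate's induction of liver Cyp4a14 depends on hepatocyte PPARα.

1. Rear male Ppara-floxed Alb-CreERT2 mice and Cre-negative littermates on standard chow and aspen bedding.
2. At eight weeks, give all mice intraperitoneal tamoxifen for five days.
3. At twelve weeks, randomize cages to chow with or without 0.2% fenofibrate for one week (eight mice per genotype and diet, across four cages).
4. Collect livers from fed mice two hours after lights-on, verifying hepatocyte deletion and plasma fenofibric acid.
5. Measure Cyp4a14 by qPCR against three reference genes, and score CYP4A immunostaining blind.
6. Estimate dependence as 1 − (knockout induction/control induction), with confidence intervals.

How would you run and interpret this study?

Several things could disturb a liver P450 before fenofibrate arrives, so I consider those first. Tamoxifen affects liver metabolism, but both genotypes receive it and have about three weeks to recover. Aspen lacks the enzyme-inducing terpene load of cedar or pine. Fasting activates PPARα, but collecting fed mice at a fixed time limits that. Hepatocytes turn over slowly, making substantial repopulation by undeleted cells before dosing unlikely, and deletion is checked at harvest. Plasma fenofibric acid should reveal major differences in exposure.

The calculation needs more thought. Ordinary qPCR fold changes work well when baseline expression is measurable and comparable between groups. Cyp4a14 is low in fed male liver, and its basal expression itself depends on PPARα, so untreated knockouts may sit near the detection limit. Dividing each genotype by its own baseline could then make a trivial response look large.

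As a rough illustration, suppose controls rise from 1 to 200 units and knockouts from 0.02 to 4. Both show 200-fold induction, implying no dependence, although the knockout has lost about 98% of the added transcript. A few hepatocytes escaping deletion could produce just this pattern by supplying both the basal and induced signal. The immunostaining helps here: scattered, strongly positive cells would suggest escape, whereas diffuse staining would suggest another route. Because CYP4A antibodies generally recognize several isoforms, I would treat that as supporting evidence.

I would run the animal work as written, with one precaution: define induction as the treated-minus-untreated difference in linear, reference-normalized expression, using one calibrator for all four groups. I am fairly confident this removes the main risk of a misleading estimate. I would read the result as the share of the response requiring hepatocyte PPARα in these males at this dose, probably slightly understated if deletion is incomplete.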